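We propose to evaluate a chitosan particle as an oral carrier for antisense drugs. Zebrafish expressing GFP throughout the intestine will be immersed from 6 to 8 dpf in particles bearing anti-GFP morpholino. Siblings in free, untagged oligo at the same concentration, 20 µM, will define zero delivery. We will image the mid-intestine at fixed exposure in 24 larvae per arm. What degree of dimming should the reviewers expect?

My concern is the baseline. It treats unassisted cargo as inactive in a tissue that engulfs fluid continuously. Where uptake is so plentiful, the small share that leaks from vesicles can be enough to act, with no vehicle at all.

The region you will image contains just such cells, the pinocytic enterocytes, and free morpholino reaches its target in them. Expect your zero arm to dim measurably by 48 hours, even though GFP is stable. The particle's effect can't be predicted, but this baseline will understate total knockdown, and a particle that delivers as well as free oligo would seem to deliver nothing.

Please state that soaking 6 dpf larvae in 20 µM ordinary morpholino already gives partial knockdown in this segment, and present that arm as the standard to beat. Define zero with a matched control oligo, both free and on particles. At 48 hours, calculate fluorescence as integrated density minus the product of area and mean background. Score the anterior intestine separately, since free oligo is not known to enter there and a carrier would have more to add.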